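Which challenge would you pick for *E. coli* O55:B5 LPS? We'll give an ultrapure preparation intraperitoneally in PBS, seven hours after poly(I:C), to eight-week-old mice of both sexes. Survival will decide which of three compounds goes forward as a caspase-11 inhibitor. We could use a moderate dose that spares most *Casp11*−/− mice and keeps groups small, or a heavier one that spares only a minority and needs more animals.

You're weighing doses by how widely they separate the controls, and then using the assay to select for a mechanism. Wide separation makes an assay sensitive without making it specific. If the signal depends jointly on two pathways, inhibitors of both come through as hits.

Here the signal is death, and the second pathway runs through TLR4. At the moderate dose, your winner could simply be the best TLR4 blocker of the three, and you might drop a real caspase-11 inhibitor in its favour.

With O111:B4 LPS, poly(I:C) priming is not enough to make TLR4 dispensable. The challenge also has to reach about 25 mg/kg in PBS, which leaves only some 20–30% of *Casp11*−/− mice alive. The evidence for those figures is thin, and potency varies between preparations. I would suspect the same problem with O55:B5 without assuming the same threshold.

Favour the heavier challenge, then, and let a pilot set it. Try doses on either side of 25 mg/kg in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice, monitoring for more than 48 hours so that delay isn't scored as survival. Use the lowest at which *Tlr4*−/− mice consistently reach humane endpoints, as long as *Casp11*−/− mice keep some benefit. Advance a compound on this evidence only if it also beats vehicle in mice lacking TLR4.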